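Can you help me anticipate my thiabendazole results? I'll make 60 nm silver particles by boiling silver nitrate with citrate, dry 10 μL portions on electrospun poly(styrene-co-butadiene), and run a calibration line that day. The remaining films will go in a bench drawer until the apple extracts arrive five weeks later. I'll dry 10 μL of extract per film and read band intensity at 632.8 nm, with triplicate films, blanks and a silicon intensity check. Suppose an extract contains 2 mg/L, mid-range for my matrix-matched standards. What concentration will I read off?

Your calibration only transfers if the films enhance Raman scattering as well in week five as on the day you made them. That enhancement comes mostly from nanometre-scale gaps between silver particles and depends on thiabendazole reaching the metal. In a drawer, citrate-capped silver picks up sulfur compounds and airborne organics and gradually tarnishes. Over five weeks this commonly costs a substantial part of the signal, and particles dried on top of the polymer have little protection.

Your standards will have had fresh silver and your extracts aged silver, so the loss goes straight into the result. The silicon check only corrects for the instrument, blanks show background, and triplicates all age together. Matrix matching does not address it either.

Run the standards alongside the extracts on equally aged films, checking that sensitivity is still adequate, or make fresh films and calibrate then. Against the original line, expect to read below 2 mg/L, possibly far below, by an amount that cannot be predicted without measuring it.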